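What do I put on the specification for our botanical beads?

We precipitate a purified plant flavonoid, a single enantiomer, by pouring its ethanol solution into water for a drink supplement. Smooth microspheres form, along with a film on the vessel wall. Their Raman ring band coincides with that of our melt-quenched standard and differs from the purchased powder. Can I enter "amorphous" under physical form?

Best answer: You need an independent test of crystalline order first. The band distinguishes your beads from the purchased crystals, but a different crystal form could have that band just where the glass does. Droplets can also crystallize without losing their roundness.

1. Collect suspended beads, wall film and sediment separately. Try 2, 10, 30 and 60 minutes, then intervals covering your holding time. Measure at once while wet, and log pH, which can affect solubility. Look between beads too, because crystals may grow outside them.

2. Compare complete spectra with the glass and every crystalline reference available, including any salt you use. Include the C–H region at 2850–3100 cm⁻¹. Amorphous material should show the glass's broad bands throughout, whereas shifts or shoulders suggest another form. Average about five differently oriented crystals per reference, since orientation alters intensities but not positions.

3. Image each sample by second harmonic generation (SHG). This is the deciding step, because enantiopure crystals are noncentrosymmetric and can double the light's frequency, while a glass gives no bulk signal. Look for a narrow peak at half the excitation wavelength to rule out fluorescence. Overlay Raman images, preferably fast stimulated Raman, to establish which substance is responsible.

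4. Rotate the polarization before accepting a dark bead as negative. Without SHG equipment, use polarized microscopy or diffraction. Do likewise if you switch to a racemate, which may be centrosymmetric.

5. Confirm any suspected new form by powder X-ray diffraction, allowing for changes on drying. Repeat with fresh batches, which may yield different forms or mixtures.

Enter "amorphous" only if the full spectrum matches and no order appears. Meanwhile, state that the band differs from the purchased crystal but leaves the form unresolved. The evidence for this mix-up comes from a single drug, so only these checks will show whether it affects your flavonoid.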